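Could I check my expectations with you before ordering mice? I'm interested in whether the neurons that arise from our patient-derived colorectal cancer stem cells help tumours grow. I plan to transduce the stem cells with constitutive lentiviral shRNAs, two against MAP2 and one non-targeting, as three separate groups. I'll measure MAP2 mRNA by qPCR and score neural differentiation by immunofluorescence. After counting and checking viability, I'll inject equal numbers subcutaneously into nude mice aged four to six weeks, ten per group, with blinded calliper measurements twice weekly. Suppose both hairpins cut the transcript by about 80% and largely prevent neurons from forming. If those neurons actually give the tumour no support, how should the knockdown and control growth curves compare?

Let's start with what the callipers respond to, which is bulk: carcinoma cells, stroma, vessels, fluid and dead tissue. If we suppose the neurons give no support, what else could make that bulk differ between groups?

First, we lose the volume of the neurons themselves. To move a calliper curve they would need to occupy a sizeable share of the tumour, roughly a fifth or more. In a colorectal xenograft we expect them to be a small minority, so losing them, or redirecting their precursors to another fate, should barely register.

The more serious possibility is that the hairpins slow the cancer cells directly. They are constitutive, so they act in the stem cells and all their descendants, and equal viability at injection doesn't establish equal growth afterwards. MAP2 stabilises microtubules, and even a modest change in division rate would compound over weeks. However, this requires the non-neural cells both to make MAP2 and to depend on it. It is mainly a protein of differentiated neurons, generally scarce in colorectal epithelium, and not part of the core mitotic machinery. Dependence is possible in a particular patient's line, but we wouldn't predict it.

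Finally, a hairpin could slow growth through an off-target effect. Our non-targeting group accounts for transduction and general hairpin burden, and two independent sequences are unlikely to share the same unintended targets. That problem would usually appear as disagreement between the two knockdowns despite similar loss of neurons.

So, if the neurons give no support, we expect all three curves to overlap within mouse-to-mouse scatter, with similar onset and growth rate. If only one hairpin lags, we suspect an off-target effect. If both lag, we compare their growth with the control in undifferentiated culture, and check for MAP2 in non-neural cells, before crediting the neurons.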